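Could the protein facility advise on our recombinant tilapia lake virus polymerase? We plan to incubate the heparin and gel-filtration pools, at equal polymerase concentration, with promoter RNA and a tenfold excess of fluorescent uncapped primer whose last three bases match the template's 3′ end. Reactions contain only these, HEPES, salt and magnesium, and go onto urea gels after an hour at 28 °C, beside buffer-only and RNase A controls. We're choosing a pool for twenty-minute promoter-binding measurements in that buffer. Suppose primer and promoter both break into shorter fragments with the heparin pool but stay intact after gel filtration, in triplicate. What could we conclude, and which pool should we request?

With no nucleoside triphosphates in the reactions, the primer cannot be extended, and the shorter fragments cannot be abortive transcripts. Intact RNA in the buffer-only lanes would exclude breakdown caused simply by magnesium, temperature or the shared reagents. Reproducible fragmentation would therefore point to nuclease activity brought in with the heparin pool.

Does equal polymerase concentration make the two pools equivalent? It matches only one component. Heparin enriches many nucleic-acid-binding proteins, including RNases, and gel filtration can separate them from a large polymerase complex. A host nuclease is the simplest explanation, particularly as both the promoter and an uncapped primer are attacked, which is not what selective cap-dependent cleavage would predict.

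Could the polymerase itself differ between pools? Gel filtration might remove a cofactor or select a different assembly state, so the experiment would not strictly exclude an intrinsic activity. Nor would the RNase A lane identify the enzyme, since it only shows what degradation looks like. Those distinctions would matter for a claim about polymerase catalysis, but RNA cleavage spoils a binding measurement whatever causes it.

Might the cleaner pool only look clean because bound polymerase shields the RNA? That could apply to the promoter, but the primer is in tenfold excess and can pair through only three bases, so much of it should be free and exposed. Its survival argues against protection as the explanation. More directly, the promoter itself would have survived for an hour in the intended buffer, three times as long as your measurement needs. Intact RNA does not prove that the polymerase binds it, but the binding experiment will answer that.

On that result, you could conclude that the heparin pool contains an RNA-degrading activity, probably a contaminant, which is undetectable under these conditions after gel filtration. Request the gel-filtration pool and go straight to the promoter-binding measurements.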